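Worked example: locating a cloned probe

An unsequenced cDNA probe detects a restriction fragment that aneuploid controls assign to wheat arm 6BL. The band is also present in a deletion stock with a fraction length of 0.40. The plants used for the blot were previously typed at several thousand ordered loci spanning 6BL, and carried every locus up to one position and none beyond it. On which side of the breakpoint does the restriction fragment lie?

Answering "undetermined until more lines are tested" would overlook evidence already in hand. That caution applies to stocks defined by banding alone, which can conceal a reattached distal segment and so must be compared with less deleted lines. Here, dense genotyping of the same plants shows one uninterrupted block with nothing retained beyond it. The structure of the chromosome has been verified, and one stock is enough. The band is read in the usual way: its locus lies on 6BL, between the centromere and the breakpoint.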